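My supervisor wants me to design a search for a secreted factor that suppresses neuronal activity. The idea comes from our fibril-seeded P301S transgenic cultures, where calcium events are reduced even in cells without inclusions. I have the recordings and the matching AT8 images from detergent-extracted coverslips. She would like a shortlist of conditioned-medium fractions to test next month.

This search assumes that the quiet neighbours have no pathology themselves. Our images cannot establish that, because extraction can strip away widespread AT8 signal caused by seeding. Reports are mixed and the evidence is slight, so I should look in our cultures before fractionating anything.

I will fix seeded and unseeded cultures in 4% paraformaldehyde, permeabilise only afterwards, and stain for AT8 alongside a neuronal marker. If seeding clearly raises AT8, I will repeat the recordings and classify unextracted cells blind as inclusion-bearing, early-pathology or apparently unaffected, using unseeded P301S staining as baseline. If AT8 is high in both, I can only score inclusions, using MC1, pFTAA or extraction.

Either way, I will compare negative neighbours' activity with that of unseeded P301S neurons. If only neighbours with early pathology are quiet, the case for a secreted suppressor weakens, although that correlation would not prove causation. If apparently unaffected cells are quiet too, network effects and undetected pathology both remain possible. The shortlist should wait for that comparison.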